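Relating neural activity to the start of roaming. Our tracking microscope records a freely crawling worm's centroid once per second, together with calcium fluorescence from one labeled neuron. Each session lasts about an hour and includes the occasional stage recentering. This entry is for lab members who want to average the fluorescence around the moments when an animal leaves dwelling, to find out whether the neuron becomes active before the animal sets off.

Stage recentering can leave one-frame jumps in position. A Gaussian hidden Markov model can call each jump a roaming onset, even on log speed, filling your average with false events.

1. Compute speed and acceleration, whose correlation helps identify dwelling. Transform both by asinh(value/noise), using an immobilized worm for the noise, to avoid a long left tail.
2. Flag reversals where v₁·v₂ < 0, and use |v₂+v₁|/Δt for acceleration there. Skip turning angle, because slow movement makes it noisy.
3. Fit Student's t emissions with five degrees of freedom and one pooled covariance, plus a reversal probability per state. This matters most, because it caps each frame's evidence.
4. Hold the switching probability at Δt/86,400 s, so that onsets need sustained support. Release the covariance and transitions for just one pass after convergence.
5. Refit time-shuffled features. Persistent switching warns that isolated frames still create onsets.
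6. Align the fluorescence, then repeat with weaker penalties and report them. Boundaries can move, so trust a neural lead only if it survives these changes.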